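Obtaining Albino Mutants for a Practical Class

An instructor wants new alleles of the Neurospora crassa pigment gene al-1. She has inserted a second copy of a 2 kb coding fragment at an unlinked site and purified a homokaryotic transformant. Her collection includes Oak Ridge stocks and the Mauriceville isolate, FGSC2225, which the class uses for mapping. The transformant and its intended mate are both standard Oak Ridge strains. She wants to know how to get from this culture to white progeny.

Cross the two strains as planned and screen their offspring in the usual way. Repeat-induced point mutation (RIP) should alter both copies of the duplicated segment in a share of the progeny.

The choice of host becomes a problem when the nucleus carrying the duplication cannot perform RIP. Mauriceville, a natural rid mutant, is largely deficient, and a proficient mate does not make up for it. A duplication built there would probably emerge almost untouched and should first be moved into a proficient background. Here, however, both parents are Oak Ridge, whose competence is well established. Mauriceville contributes no nucleus to this cross, so neither rebuilding nor a pilot is needed.

Mate the strains on synthetic crossing medium at 25 °C. Collect the ejected ascospores, including those shot late, let them mature, and activate them by heat shock. Pick germlings into individual tubes and score their color after growth in the light. Sequence the native al-1 locus of white or pale isolates, expecting multiple C-to-T or G-to-A changes. Finally, use PCR to identify mutants that did not inherit the extra copy, and keep those as class stocks.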